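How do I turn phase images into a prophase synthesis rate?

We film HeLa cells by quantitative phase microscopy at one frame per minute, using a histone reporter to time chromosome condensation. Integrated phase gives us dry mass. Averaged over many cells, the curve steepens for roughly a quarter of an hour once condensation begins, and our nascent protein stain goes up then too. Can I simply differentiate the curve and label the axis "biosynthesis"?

Best answer: You need another condition first. Dry mass counts small solutes as well as macromolecules, and animal cells swell by around 10–20% in mitosis. So little is synthesised in fifteen minutes that a few tenths of a percent of imported solute can noticeably steepen your curve. Your stain could brighten regardless.

Film a vehicle dish and a dish given EIPA, which inhibits sodium–proton exchange. Try 10 µM, applied one to four hours before mitosis and left on. Measure volume separately to find a dose that prevents swelling without slowing G2 growth.

For every cell, divide slope by mean mass over the first 15 minutes of mitosis, then divide that by the equivalent value for the last 30 minutes of G2. Also give both conditions ten-minute O-propargyl-puromycin pulses, comparing prophase with G2 within each sample.

If EIPA removes the steepening but spares translation, the excess was swelling-associated. If it lowers both, you cannot tell. Steepening that survives makes extra synthesis more plausible. The evidence comes from one suspension line, so let your own controls decide.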